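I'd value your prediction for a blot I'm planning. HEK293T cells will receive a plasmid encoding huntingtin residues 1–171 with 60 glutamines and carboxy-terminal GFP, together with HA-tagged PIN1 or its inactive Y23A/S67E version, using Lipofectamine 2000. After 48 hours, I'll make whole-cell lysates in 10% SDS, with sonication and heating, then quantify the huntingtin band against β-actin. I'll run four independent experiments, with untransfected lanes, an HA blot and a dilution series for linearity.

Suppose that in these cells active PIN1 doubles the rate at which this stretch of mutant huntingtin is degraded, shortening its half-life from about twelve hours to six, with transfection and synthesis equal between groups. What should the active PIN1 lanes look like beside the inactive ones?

With equal synthesis, doubling the degradation rate halves the steady-state amount, so the first question is whether you get near that state. Forty-eight hours covers four of the longer half-lives and eight of the shorter, giving a ratio of about 0.53 with constant synthesis. Delayed expression and dilution by cell division soften the difference, but only to roughly 0.6.

The other concern is aggregation, because mature polyglutamine aggregates can survive hot SDS and stay in the well. To erase your difference, though, aggregation would have to remove monomer considerably faster than degradation does, or effectively cap its concentration. With this 60-glutamine fragment at two days, I'd expect some inclusions alongside a substantial soluble pool, which would narrow the gap without hiding it. Keeping the stacking gel on one transfer will help you see retained material.

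You should see a clearly weaker huntingtin–GFP band in the active PIN1 lanes, at roughly 55–60% of the inactive lanes after normalising to actin. It should run at the same position in both, roughly 50–65 kDa, and be absent from untransfected cells. Actin should be even, with HA signal in both transfected groups.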